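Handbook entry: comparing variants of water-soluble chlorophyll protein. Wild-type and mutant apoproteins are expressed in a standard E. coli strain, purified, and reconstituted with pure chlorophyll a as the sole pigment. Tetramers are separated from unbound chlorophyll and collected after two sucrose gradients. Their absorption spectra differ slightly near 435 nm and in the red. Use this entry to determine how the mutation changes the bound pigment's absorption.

Photosystems purified from membranes can carry unequal loose carotenoid, which mimics mutation effects at 350–520 nm and calls for comparing spectra before and after another gradient. These tetramers have never encountered carotenoid, so subtract directly.

1. Scan both against matched blanks to remove buffer contributions.
2. Scale each 550–750 nm area to the chlorophyll count, so that concentration cancels.
3. Subtract wild type from mutant to reveal the changes.
4. Assign features exceeding preparation-to-preparation variation to chlorophyll, including the one near 435 nm, because no other pigment is present.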